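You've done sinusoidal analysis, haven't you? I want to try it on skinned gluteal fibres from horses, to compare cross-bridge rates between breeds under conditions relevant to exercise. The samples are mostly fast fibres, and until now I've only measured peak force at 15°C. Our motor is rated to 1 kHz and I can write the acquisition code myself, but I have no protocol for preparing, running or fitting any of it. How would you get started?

I haven't run it myself, but I'd start from Kawai and Brandt's 1980 method, getting it reliable at 15°C before warming up.

1. Skin bundles in cold relaxing solution with protease inhibitors and store in 50% glycerol relaxing solution at −20°C.
2. Fix the tips of 3 mm segments with glutaraldehyde to strengthen them and reduce end compliance. Put T-clips on the fixed regions and mount at 2.5 µm sarcomere length.
3. Activate at pCa 4.5, pH 7.0 and 200 mM ionic strength, with 5 mM MgATP, 1 mM free magnesium, 8 mM phosphate, 15 mM phosphocreatine, 1 mM DTT and about 300 U/ml creatine kinase. Before warming any fibre, activate once at 15°C, relax and reset sarcomere length.
4. At steady force, apply about 20 log-spaced frequencies from 0.25 to 250 Hz at an amplitude of 0.05% of fibre length. Record force and actual position simultaneously at 10 kHz or more.
5. Calculate stress over strain by Fourier analysis. Correct against a rigor fibre, whose response should be nearly flat, since transducer resonance may limit you before the motor does.
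6. Fit Y(f) = H + A·if/(a + if) − B·if/(b + if) + C·if/(c + if), real and imaginary parts together. Compare 2πb and 2πc, the apparent rates associated with force generation and detachment.

For exercise relevance, try 37°C, dropping the slowest frequencies, then raise phosphate or lower pH, whose effects depend on temperature. With these precautions, human IIA fibres usually tolerate about three minutes of activation at 37°C. Horse fibres, especially IIX, may not, so pilot a batch. If force falls over 10% between control contractions, check fixation and handling before settling for 25–30°C. Myosin-type every fibre, because differing IIA/IIX proportions could masquerade as different kinetics, and treat the horse as your replicate.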